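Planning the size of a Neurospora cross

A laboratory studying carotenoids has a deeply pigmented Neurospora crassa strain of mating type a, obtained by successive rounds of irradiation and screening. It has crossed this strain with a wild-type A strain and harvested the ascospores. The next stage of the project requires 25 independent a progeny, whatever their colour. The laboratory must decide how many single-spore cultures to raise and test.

The customary calculation doubles the number required, since the two mating types segregate equally at meiosis. Its flaw is that cultures come only from spores that survive. A repeatedly irradiated parent may carry translocations and harmful mutations that eliminate some meiotic products, making linked alleles scarce. Random sampling faithfully reproduces any such shortage.

Begin, therefore, with the pedigree. Where either parent has been mutagenized or is known to be rearranged, regard 1:1 as unverified. It may still hold, but the pedigree cannot predict the direction or size of a departure.

The decisive step is to measure the wanted fraction, p, in the actual cross. Type 50–100 viable progeny that have not been selected for colour or vigour, and calculate a binomial confidence interval. Do not substitute counts from the most pigmented cultures, because a mating type can be enriched in that group while remaining uncommon overall. If a pilot is impossible, budget for a pessimistic fraction and freeze spare ascospores.

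Next, calculate the batch size. Obtaining k wanted progeny takes k/p viable isolates on average. For about 95% assurance, find the smallest n for which

np − 1.645√(np(1−p)) ≥ k − 0.5.

Suppose, for illustration, that p is 0.30 with a lower limit of 0.22. For k = 25, the average requirement is about 83 isolates, the assured requirement is 108, and the cautious requirement, using the lower limit, is 150. Fifty isolates would supply only about 15. Divide the chosen n by the proportion of germlings that establish to obtain the number to pick.

Plate the ascospores sparsely, give them the usual heat activation, and allow time for slow germinators to appear. Collect every germling on each plate used, since choosing vigorous ones could add a second bias.

Finally, test each culture against fertile A and a testers. Compare the observed fraction and its interval with the planning value, and revise that value before raising another batch.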